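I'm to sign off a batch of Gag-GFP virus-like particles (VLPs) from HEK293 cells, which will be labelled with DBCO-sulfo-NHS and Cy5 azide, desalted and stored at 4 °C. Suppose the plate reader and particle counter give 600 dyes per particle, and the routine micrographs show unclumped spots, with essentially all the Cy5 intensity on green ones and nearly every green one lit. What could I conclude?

That 600 is a whole-sample signal, and I'd be crediting it to one ingredient. Such figures run high whenever something else supplies part of the total. Here the candidate is extracellular vesicles. Although they bud from the same cells, they can take nearly all of an amine-directed label and leave only about 5% of VLPs visibly stained.

Could vesicles alone explain my signal? They would have to appear as bright Cy5 spots lacking GFP, and in the supposed micrographs such spots hold next to none of the dye. A measurement that distinguishes the particles already accounts for the total. I would conclude that the VLPs are labelled, report the average as usual, and release the batch.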